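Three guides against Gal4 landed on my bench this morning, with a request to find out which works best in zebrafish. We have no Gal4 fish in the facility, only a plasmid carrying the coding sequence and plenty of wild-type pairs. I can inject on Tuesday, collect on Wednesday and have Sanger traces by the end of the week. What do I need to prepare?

Cas9 indels form mainly in the nucleus, yet much of an injected plasmid apparently sits in the cytoplasm. If I lyse embryos whole, I will mostly be reading molecules that had little chance of being edited, and all three guides might seem to fail. So above all I need clean nuclei, which means making up 1 M sucrose in PBS and chilling the centrifuge.

On Tuesday, 10 pg of plasmid goes into the cell, and a separate shot of about 3 fmol of ribonucleoprotein goes into the yolk. That doubles what I would give for a genomic locus.

On Wednesday, I dechorionate, wash and homogenize 20 embryos per guide on ice. I pellet the homogenate (10,000 × g, 8 minutes), take it up in 200 µL of buffer, and spin it through 200 µL of the sucrose (5,000 × g, 8 minutes), doing the cushion twice. Only that final pellet gets proteinase K, followed by heat inactivation, backbone-primed PCR and TIDE.

Few guides have been checked this way, so I want a control plasmid bearing a fish target that I know cuts well. If its chromosome copy is edited and the plasmid is not, I will revisit my fractionation and dose before judging the Gal4 guides.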